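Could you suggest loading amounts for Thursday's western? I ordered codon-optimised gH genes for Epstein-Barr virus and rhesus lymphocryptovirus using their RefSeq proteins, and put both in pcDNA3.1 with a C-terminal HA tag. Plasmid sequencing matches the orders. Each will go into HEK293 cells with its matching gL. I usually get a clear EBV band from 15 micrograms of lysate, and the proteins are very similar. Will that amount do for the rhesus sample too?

Most people would load 15 micrograms of each and expect similar bands, but expect your rhesus band to be much weaker. The original RefSeq genome has three extra bases near gH codon 614, probably from an assembly error. The protein remains full length, but gains a residue, loses a cysteine, acquires a proline and expresses very poorly. Your plasmid sequencing only confirms that the supplier copied the order.

1. Obtain the independent long-read sequence from the same strain. The submission behind RefSeq does not count.
2. Align both translations with EBV gH and several other homologues. Inspect every difference, including the native DNA around codon 614.
3. If your insert has the old segment, rebuild it with the version supported by the independent reads and conservation.
4. Express old rhesus, corrected rhesus and EBV gH, each with its gL. Load 15, 7.5 and 3.75 micrograms, and normalise unsaturated HA signals to total protein.

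Recovery after that change alone identifies the cause. Measure its size, since no fold change is established and correction need not give EBV levels. If nothing improves, check transfection, gL and solubility.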